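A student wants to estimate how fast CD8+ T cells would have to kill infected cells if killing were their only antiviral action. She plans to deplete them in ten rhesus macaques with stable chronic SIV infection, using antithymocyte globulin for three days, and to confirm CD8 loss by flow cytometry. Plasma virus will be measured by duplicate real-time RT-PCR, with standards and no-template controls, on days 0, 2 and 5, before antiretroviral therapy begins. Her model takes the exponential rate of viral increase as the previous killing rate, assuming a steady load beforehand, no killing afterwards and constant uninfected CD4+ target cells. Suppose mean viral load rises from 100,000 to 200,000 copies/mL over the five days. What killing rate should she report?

The arithmetic gives me ln(2)/5, or about 0.14 per day. To call that a killing rate, I need the animals after treatment to differ from their own baseline only in having lost CD8 killing. Infection and all other cell losses must stay unchanged so that they cancel. The PCR standards and controls support the doubling, but cannot establish that cancellation.

What else does antithymocyte globulin change? It is a polyclonal antibody against T cells generally, so it removes CD4 cells as well as CD8 cells. That means it removes the virus's targets, and can destroy infected cells too. Flow cytometry confirming CD8 loss would look reassuring while missing this.

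Could the error be small enough to ignore? Infected cells turn over at roughly one per day, so at steady state new infections replace them at about that rate. A fall in targets of only 14% would then subtract about 0.14 per day from growth, as much as her entire signal. Effective treatment should deplete blood CD4 cells far more than that, and even the less complete depletion in lymphoid tissue is likely to exceed it. If targets halved, the same doubling would imply killing of roughly 0.6 per day, before counting direct destruction of infected cells.

I also have to consider that the globulin triggers cytokine release and activates surviving T cells, which could increase virus production. Target loss makes an underestimate plausible, but I cannot assume these opposing effects cancel, or treat 0.14 as a secure lower bound.

She should report 0.14 per day only as the net rate of viral increase after broad T cell depletion, because this design does not yield a CD8 killing rate. To estimate one, she should use a CD8-directed antibody, preferably against CD8β to spare NK cells, sample frequently in the first days, and include measured CD4 numbers and activation in the model.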